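Can stubbornness pass for curiosity? In two-choice learning games, psychologists often count picks of the lower-valued option as exploration. Once the rewards are reversed, though, players who stick with their former favourite collect those same points. Any index can mislead this way when an unrelated characteristic pushes it up, including those computed from microscope images.

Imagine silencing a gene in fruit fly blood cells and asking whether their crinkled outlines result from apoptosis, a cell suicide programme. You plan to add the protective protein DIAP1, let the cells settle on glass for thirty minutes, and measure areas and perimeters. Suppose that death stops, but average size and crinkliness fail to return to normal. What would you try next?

Before hunting for another pathway, ask what else earns points for crinkliness. Sheer size could do for a cell what stubbornness does for a player. If the protective protein makes cells bigger, a successful rescue might look like failure and send you away from the right explanation.

In the fly's intestinal stem cells, DIAP1 alone can indeed cause enlargement, though nobody knows why, and bigger cells have more convoluted edges with or without it. Blood cells may differ, so find out. Image cells carrying only DIAP1 beside normal, silenced and doubly treated cells. Only enlargement beyond the DIAP1-only level counts as evidence of a separate effect on size. Then graph crinkliness against area, and if they climb together, compare like-sized cells across the groups, counting each animal as one replicate.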